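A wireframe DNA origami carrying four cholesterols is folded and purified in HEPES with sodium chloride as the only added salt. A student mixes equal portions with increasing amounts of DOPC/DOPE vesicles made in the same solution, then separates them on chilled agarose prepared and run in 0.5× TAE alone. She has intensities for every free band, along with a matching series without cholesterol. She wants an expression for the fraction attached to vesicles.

Begin with what a band counts. Each lane receives N structures, each contributing a signal k, so the background-corrected intensity without lipid is I₀ = kN. Vesicles barely enter agarose. If they hold a fraction f of the structures, the free band contains N(1 − f), giving I = kN(1 − f). Division eliminates k and N, leaving f = 1 − I/I₀.

This expression counts attachment by any route. When magnesium is present in the incubation or electrophoresis buffer, it can link DNA to zwitterionic headgroups, and f then overstates anchoring. Here, however, the origami and vesicles were prepared with sodium, and the TAE was unsupplemented. That route is absent, so the student should apply the formula directly to her existing measurements and plot f against lipid concentration.

Experience with these gels varies between laboratories, so she should make the usual check that her cholesterol-free series gives f near zero, even at the highest lipid level. A rising curve for the modified wireframe then indicates anchor-dependent association, although it cannot establish insertion.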